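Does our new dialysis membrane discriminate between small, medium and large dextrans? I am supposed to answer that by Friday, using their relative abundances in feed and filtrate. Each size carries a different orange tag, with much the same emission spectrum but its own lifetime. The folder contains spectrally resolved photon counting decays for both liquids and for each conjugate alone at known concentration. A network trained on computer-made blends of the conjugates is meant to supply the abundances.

Selectivity is the ratio of two dextrans in the filtrate divided by their ratio in the feed. If the network wrongly erases a minor dextran, I will announce perfect rejection by a leaky membrane.

Ordinary global scaling invites that mistake. It leaves small spectral contrasts for the model to exploit, and real solutions can depart from them enough to shift fractions by ten points or more. Computer-made test blends would never show this.

So I need to level the decays, dividing the counts at each wavelength by that wavelength's peak in the same matrix. I also need to omit poorly lit wavelengths everywhere, since levelling boosts their noise. Both operations apply equally to feed, filtrate and training blends. I must blend first, using background-free references per unit concentration, so that tag brightness is accounted for. Buffer and exposure must match as well.

Experience with this approach is slim. I will spike buffer with known ratios, including a scarce large dextran, and check both versions before calculating selectivity. Brightness-corrected lifetime phasors can give me a second opinion.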